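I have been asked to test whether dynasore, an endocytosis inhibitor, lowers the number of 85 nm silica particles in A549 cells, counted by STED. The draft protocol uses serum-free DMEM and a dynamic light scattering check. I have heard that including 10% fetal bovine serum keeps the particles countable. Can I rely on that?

Without serum, this silica ends up in micrometre-sized clumps on the cells, however good the suspension looks. They saturate the detector, leaving me no counts to compare. Serum does give discrete spots with these particles and cells, provided the dose is modest. The inhibitor might alter that, so I will examine treated and control cells, with and without serum, at one low-power confocal setting. Any effect I report will apply to uptake in serum only. Once both groups show separate, unsaturated spots in 10% serum, I will count objects per cell in that medium.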